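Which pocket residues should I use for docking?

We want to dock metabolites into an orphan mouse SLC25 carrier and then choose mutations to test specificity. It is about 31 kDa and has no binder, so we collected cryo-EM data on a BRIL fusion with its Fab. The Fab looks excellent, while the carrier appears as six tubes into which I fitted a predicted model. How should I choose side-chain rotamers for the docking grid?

Your map cannot determine those rotamers. The BRIL junctions probably flex, blurring the carrier, so get a stiffer complex before docking. If your loop between helices 4 and 5 is dispensable and similar in length, replace it with uncoupling protein 1's nanobody-binding segment, including supporting residues and no linkers. Adapt that nanobody's framework for the universal Fab, NabFab, and add both with the elbow-stiffening nanobody. This can resolve side chains, though the evidence covers just one carrier. Check expression, any measurable activity and agreement with your coarse map, then dock using resolved native residues.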